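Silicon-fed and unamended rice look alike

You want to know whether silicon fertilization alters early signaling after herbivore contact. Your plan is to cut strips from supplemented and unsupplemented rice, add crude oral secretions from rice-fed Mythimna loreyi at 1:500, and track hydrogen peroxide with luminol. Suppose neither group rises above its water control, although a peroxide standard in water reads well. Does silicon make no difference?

These readings cannot answer that. Crude secretions from rice-fed M. loreyi depress luminol chemiluminescence at 1:500 without any tissue being involved. A burst, and any effect of silicon on it, could be hidden, or the strips may really make little H2O2 at this dose. Neither your standard nor your water controls contain secretions, so both can look normal while the treated samples are dimmed.

Repeat the experiment as follows.

1. Place the secretions in 3.5 kDa cut-off tubing and dialyze them. Keep the liquid inside the tubing, and use the same preparation for both fertilizer groups.

2. Check the preparation without leaves. Make up 2 µM H2O2 in water alone and in water containing the dialyzed material at 1:100. Include a tube with crude secretions at 1:500 to see how the original treatment behaves. After five minutes, read them all with luminol. Any preparation that gives less light than peroxide alone is interfering, and a flat leaf trace obtained with it should not be counted as a negative.

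3. Cut strips from comparable leaves of supplemented and unsupplemented plants, and let them rest in sterile water.

4. Measure every group before treatment, so that a difference in starting level is not mistaken for a response.

5. Add the dialyzed material to a final dilution of 1:100. Give water to a parallel set from each fertilizer group. This combination of preparation and dose gives measurable H2O2 in rice engineered to respond strongly, with a smaller amount in ordinary rice.

6. Measure at one, three and five hours. Compare treated strips with their own water controls first, and then compare those responses between the silicon regimes.

Dialysis takes out small molecules that might themselves set off signaling, so describe the outcome as a response to the high-molecular-weight part of the secretions. Set the crude traces aside and judge the effect of silicon from the new time courses.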